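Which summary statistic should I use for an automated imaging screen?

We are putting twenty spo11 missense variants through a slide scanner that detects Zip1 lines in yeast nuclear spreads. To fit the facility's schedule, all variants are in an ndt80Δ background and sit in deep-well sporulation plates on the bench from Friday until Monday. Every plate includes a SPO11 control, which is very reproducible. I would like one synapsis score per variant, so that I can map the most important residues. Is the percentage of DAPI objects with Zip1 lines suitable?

Best answer: A map made from those plates could label crucial residues as unimportant. Over a weekend without Ndt80, some variants that normally almost never synapse can acquire synaptonemal complex (SC) in the great majority of nuclei, probably because breaks keep accumulating. Others remain poor, so the shared schedule does not cancel the effect. Your control already makes ample breaks and will look fine regardless.

Set up the screen this way:

1. Remake the panel as isogenic homozygous diploids with wild-type NDT80 and no other prophase block. This is the change that matters most.
2. Use an incubator at one fixed temperature, since many spo11 alleles worsen sharply in the cold.
3. Pilot each strain to find when Red1-positive nuclei and SC are most abundant, and harvest then. For SK1 at 30°C, try hourly samples from 3 to 7 hours. A slow background may need around 15 hours at 31.5°C or a day at 22°C.
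4. Stain for both Red1 and Zip1, and have the software gate on Red1, which builds during prophase and is gone by the first division. Acquire at least 100 gated nuclei per sample, adding fields when you fall short.
5. Assign zero or one Zip1 line to "none", because polycomplexes can appear linear. Assign two or more to "partial", and lines across the whole nucleus to "full".
6. Map (partial + full) / Red1-positive nuclei. Also give full / (partial + full) to describe completeness.
7. Make sure that neighboring time points preserve the ranking, and that it broadly follows crossing over in unarrested cells at the same temperature. Use a physical assay or spo13 dyads, since picking fully viable tetrads can roughly double the estimate for severe variants.

The evidence for this bias comes from long, cold arrest in one slow background, and the extra breaks are inferred. The effect of a brief SK1 arrest is not established. Running a few variants with and without NDT80 will show how large it is under your conditions.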